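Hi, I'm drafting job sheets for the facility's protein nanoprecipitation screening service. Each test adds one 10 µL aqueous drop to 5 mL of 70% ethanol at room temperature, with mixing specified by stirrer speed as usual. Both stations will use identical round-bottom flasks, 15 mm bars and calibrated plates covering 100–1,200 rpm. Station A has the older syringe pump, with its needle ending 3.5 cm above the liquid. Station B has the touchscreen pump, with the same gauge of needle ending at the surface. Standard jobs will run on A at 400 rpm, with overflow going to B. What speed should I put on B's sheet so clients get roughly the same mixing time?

With identical flasks, bars and liquid volumes, 400 rpm gives the same bulk circulation at both stations. The pump interface is irrelevant, and a 10 µL addition barely changes 5 mL of solvent. The remaining difference is how the drop enters.

At A, a drop about 2.7 mm across falls 3.5 cm and arrives at roughly 0.8 m/s, carrying about 3 µJ. For comparison, the tip of a 15 mm bar at 400 rpm moves at only 0.3 m/s. The impact drives the drop into the liquid and deforms it, typically into a vortex that stretches it into thin layers just as the protein first meets ethanol. At B there is no fall. The solution contacts the bath as it emerges, and disperses through surface tension gradients, sinking and stirring, at a pace that may also depend on the pump rate.

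The next step is to estimate whether faster stirring could replace the impact. Assuming a power number near one, the bar supplies about 0.2 mW, or 0.05 W/kg across the flask. If the impact energy is spent in around 0.1 mL over 10 to 100 ms, it supplies roughly 0.4 to 4 W/kg locally. That volume and duration are guesses, but they suggest that impact dominates the initial mixing. Since stirring power scales roughly with speed cubed, matching it would take something like 800 to 1,800 rpm. This range is too uncertain for a job sheet and extends beyond the plate's limit. High speeds would also pull the surface away from a needle set to touch it.

Copying the speed alone thus carries a substantial risk of slower initial mixing and different particle sizes at B, and no speed correction is dependable. B's needle should be raised to 3.5 cm above the liquid, over the same landing point as A's, and its sheet should specify that height together with 400 rpm.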